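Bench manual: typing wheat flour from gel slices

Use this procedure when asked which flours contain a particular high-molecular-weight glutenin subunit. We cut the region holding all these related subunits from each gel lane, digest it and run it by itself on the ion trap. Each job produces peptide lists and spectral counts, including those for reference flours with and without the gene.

1. Inspect the negative reference. It may show several "unique" peptides, making both two-peptide and zero-peptide rules unreliable.
2. Using subunit-exclusive peptides, divide each flour's covered residues by those covered in any flour. Shared sequence distinguishes nothing.
3. Plot this against those peptides' mean count. Strong, nearly complete signal indicates presence, while patchy traces indicate probable absence, because background is weak and scattered.
4. For mixed tandem mass tag batches, compare intensities with same-batch negatives instead, because absent subunits can appear almost fully covered.
5. Confirm representative calls independently, since error rates are unknown.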